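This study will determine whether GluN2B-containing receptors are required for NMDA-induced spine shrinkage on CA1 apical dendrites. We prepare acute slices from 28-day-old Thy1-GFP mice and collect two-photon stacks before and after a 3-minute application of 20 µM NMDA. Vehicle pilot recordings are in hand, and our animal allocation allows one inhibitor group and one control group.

The inhibitor will be 2 µM conantokin-G, applied from 40 minutes before recording until imaging ends. It competes at the GluN2B glutamate site, and shrinkage depends on agonist binding there. We will not use the allosteric inhibitor Ro 25-6981, because shrinkage needs no ion flow and survives that drug even when receptor current is halved, inviting a false negative.

We will compare baseline-normalized spine fluorescence with vehicle at 50–60 minutes after NMDA, treating mice as replicates. Substantially reduced shrinkage will support GluN2B dependence, subject to the peptide's incompletely characterized selectivity.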